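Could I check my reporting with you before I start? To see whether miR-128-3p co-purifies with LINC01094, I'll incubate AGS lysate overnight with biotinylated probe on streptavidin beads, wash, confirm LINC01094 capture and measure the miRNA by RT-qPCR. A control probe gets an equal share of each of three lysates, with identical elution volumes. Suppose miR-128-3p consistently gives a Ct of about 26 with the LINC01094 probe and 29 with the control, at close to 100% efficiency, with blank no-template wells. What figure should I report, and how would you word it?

I'll start with the arithmetic. Equal shares of lysate and identical elution volumes make the two Cts directly comparable, and three cycles at close to 100% efficiency gives 2³, or eightfold. A Ct of 29 with blank no-template wells is a usable background measurement.

If that figure turned out to mislead, where would I look? The LINC01094 probe might capture miR-128-3p directly, which neither the control probe nor confirmation of lncRNA capture would reveal. That would need a substantial complementary stretch that survives washing. An antisense probe is unlikely to have one, since even a probe covering the predicted binding site would resemble the miRNA rather than complement it. A quick sequence comparison would check this.

I also wonder whether the RNAs could meet during the overnight incubation, or be bridged by proteins. Both are plausible, but they would only undermine a claim of direct binding inside cells. Your question is whether they co-purify, and that would hold either way.

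So I'd report about eightfold enrichment over the control probe. Calculate the Ct difference for each lysate, then convert the mean and its interval to fold values. I'd write: "miR-128-3p co-purified with LINC01094 from AGS lysates and was enriched approximately eightfold with the LINC01094 probe relative to the control probe (mean ΔCt about 3; three lysates; equal input and elution volumes)."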